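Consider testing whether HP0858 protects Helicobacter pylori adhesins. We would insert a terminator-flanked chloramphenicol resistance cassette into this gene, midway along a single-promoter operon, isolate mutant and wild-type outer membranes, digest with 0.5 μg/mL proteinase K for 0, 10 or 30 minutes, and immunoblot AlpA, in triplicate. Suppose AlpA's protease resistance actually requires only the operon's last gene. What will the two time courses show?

I first ask what the cassette does besides disrupting HP0858. The operon has one promoter, so transcription must cross the insertion to reach the last gene. The flanking terminators stop that transcript and also prevent the cassette's own promoter from driving downstream expression. The mutant therefore loses expression of the gene that actually protects AlpA. Readthrough would have to supply a functional amount of its product to rescue protection, which seems unlikely across two terminators.

Next I consider handling. Chloramphenicol selection could slow growth, and a detergent such as sarkosyl, if used to isolate outer membranes, could loosen AlpA's surroundings. However, the resistant strain inactivates the antibiotic, and extraction would have to destroy wild-type protection to hide the difference. Neither seems likely to dominate under mild, matched conditions.

Proteinase K also stays active in SDS, so it could digest AlpA as it unfolds in sample buffer. At this low dose, stopping with PMSF and heating promptly should make that contribution small.

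I expect wild-type AlpA to remain largely intact through 30 minutes, while the mutant's full-length band is present at zero, weaker at 10 minutes and weaker still or gone at 30, possibly with fragments appearing. This will look as though HP0858 protects AlpA, although the cause is a polar effect on the last gene. I would use a nonpolar, in-frame deletion, which should retain resistance, or complement the insertion mutant: the last gene should restore protection, whereas HP0858 alone should not.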